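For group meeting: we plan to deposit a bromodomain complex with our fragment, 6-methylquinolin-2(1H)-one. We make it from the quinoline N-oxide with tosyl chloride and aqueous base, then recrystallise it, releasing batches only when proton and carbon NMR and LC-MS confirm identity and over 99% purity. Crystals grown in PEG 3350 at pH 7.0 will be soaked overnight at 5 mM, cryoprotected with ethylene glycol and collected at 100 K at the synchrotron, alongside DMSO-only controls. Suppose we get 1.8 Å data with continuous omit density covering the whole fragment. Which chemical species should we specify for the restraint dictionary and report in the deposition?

Our map will show where the carbon, nitrogen and oxygen atoms lie, but at 1.8 Å it will not show hydrogens or reliably distinguish nitrogen from carbon. We therefore need to ask whether anything between the bottle and the bound site could give us a different species with convincing density.

A pocket can select a minor component, and at 5 mM even a 0.5% impurity is present at 25 µM. The obvious candidate is leftover N-oxide, which has the same mass as our product. However, its NMR spectra are distinct, and its oxygen sits on a different ring position, giving a different outline. A 2-chloro by-product would lack the carbonyl that mimics acetyl-lysine, while a tosylated one would be visibly larger. After recrystallisation, we have no reason to expect any of these to outcompete a huge excess of a well-suited fragment.

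Chemical change during the experiment also looks unlikely. The aromatic lactam is stable overnight in neutral PEG, and it has no especially radiation-sensitive bond to lose at 100 K. DMSO and ethylene glycol can both occupy bromodomain pockets, but neither could explain continuous density across twelve atoms of a flat, substituted bicycle, and we have the DMSO controls for comparison.

That leaves the proton, which chemistry has to place for us. The 2-hydroxyquinoline tautomer would fit the map about equally well, but 2-quinolones strongly favour the lactam in water, and a remote methyl group will hardly shift that balance. Protonation needs strong acid and deprotonation needs a pH above about 11, so neither matters at 7.0. The pocket should reinforce this preference, since its conserved asparagine and bridging water normally donate hydrogen bonds to a carbonyl oxygen.

We will specify and deposit neutral 6-methylquinolin-2(1H)-one, C10H9NO, using the SMILES Cc1ccc2[nH]c(=O)ccc2c1, with hydrogen on N1, a carbonyl at C2 and a planar ring system. We can be very sure of that assignment, and it needs no further experiments.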